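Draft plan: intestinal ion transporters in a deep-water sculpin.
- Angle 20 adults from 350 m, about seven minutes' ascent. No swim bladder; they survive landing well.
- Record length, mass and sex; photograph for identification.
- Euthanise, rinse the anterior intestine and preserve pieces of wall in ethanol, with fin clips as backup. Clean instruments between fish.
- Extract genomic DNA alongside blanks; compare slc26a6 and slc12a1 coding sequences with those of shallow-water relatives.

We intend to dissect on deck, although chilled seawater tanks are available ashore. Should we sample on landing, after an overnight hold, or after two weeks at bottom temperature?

Hauling a fish from 350 m removes about 35 atmospheres of pressure in seven minutes, and adds exertion and possibly warming. Without a swim bladder there is little gas expansion to injure the gut, but stress could still alter ion balance, transporter activity and transcription. Would any of that reach the measurement? You are comparing genomic coding sequences, and those will be the same on deck as they were on the bottom.

What would the tanks add? An overnight hold might let some acute stress subside, while two weeks would allow acclimation to surface pressure and captive feeding. Both would matter for expression or physiology. Neither changes the inherited sequence of slc26a6 or slc12a1, so holding adds husbandry and opportunities to lose fish without improving the data.

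Euthanasia starts tissue breakdown, and the intestine is rich in digestive enzymes, but prompt dissection and ethanol preservation of small pieces leave little time for damage. Ethanol also dehydrates the tissue and is a poor choice for some functional measurements, none of which you propose. Should an intestinal extract prove degraded or inhibitory, the fin clip supplies the same genes.

Could opening the gut introduce somebody else's DNA? It exposes the sample to microbes and prey, possibly including other fish with related transporters. Rinsing removes most of that material, and the wall itself supplies abundant host DNA. The rinse may also strip some epithelium, which would matter for measuring transporter abundance, but the remaining cells carry the same genome.

Instruments could transfer tissue between individuals, and extraction reagents could introduce stray DNA. Cleaning between fish and running blanks already address those routes. Measuring and photographing add a short delay that is immaterial to sequence, while tying each sample to an identifiable specimen.

Nothing in the capture or handling calls for a recovery period. Sample on landing and dissect on deck as drafted.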